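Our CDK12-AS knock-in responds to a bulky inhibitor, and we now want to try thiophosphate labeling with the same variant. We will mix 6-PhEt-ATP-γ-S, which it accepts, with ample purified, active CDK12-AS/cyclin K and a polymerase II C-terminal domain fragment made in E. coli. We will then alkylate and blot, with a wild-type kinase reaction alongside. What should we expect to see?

Many would fear that the mutation cripples the enzyme, but yours is active and accepts the analog.

Moving from inhibition to labeling does ordinarily give me pause, because an activity can be necessary without yielding much detectable product. In knock-in nuclei, CDK12 can fail to label this very domain detectably. The likely explanations require either too little kinase or sites that already carry phosphate.

Your tube has neither. You supply plenty of enzyme, and the bacterial fragment has never met the kinases that phosphorylate it in a nucleus.

Run it as planned, alkylating with p-nitrobenzyl mesylate and probing for thiophosphate ester. Expect a clear signal on the fragment with CDK12-AS, and little or none with the wild-type enzyme.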